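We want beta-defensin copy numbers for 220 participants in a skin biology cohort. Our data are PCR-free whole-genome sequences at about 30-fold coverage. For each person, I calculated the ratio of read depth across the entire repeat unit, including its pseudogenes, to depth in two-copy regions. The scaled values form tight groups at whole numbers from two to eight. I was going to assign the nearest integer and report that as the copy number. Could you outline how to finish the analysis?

Depth data arise when genomic DNA is broken into fragments and sequenced, with each copy of the repeat contributing reads along its length. Four copies therefore yield about twice the depth of a two-copy region.

Tight clusters can mislead when the ratio comes from one locus-specific primer pair, because a variant under a primer can remove a whole copy from the signal. Your libraries are PCR-free and your measurement spans the entire repeat. No such primer decides whether a copy is counted, and a copy with a point variant still contributes its reads, even in a pseudogene. Your plan is appropriate, and you can finish it in the usual way.

1. Confirm that all samples were aligned to the same genome build with the same settings.
2. Count reads in windows across the repeat. If the reference contains more than one representation of the unit, sum the depth at corresponding positions, counting each read once. Keep reads that map equally well to those representations.
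3. Mask sequence shared with unrelated parts of the genome, and correct depth for GC content using each sample's own two-copy regions.
4. Calculate copy number as 2 × (mean corrected repeat depth ÷ mean corrected control depth).
5. Plot the estimates, check that the groups remain centred on integers, and look for shifts between sequencing batches.
6. Assign the nearest integer and retain the unrounded value. If any sample falls between groups, inspect its coverage and depth profile before calling it.
7. Report the results as "Diploid copy number from whole-genome read depth", giving the coordinates and normalisation in your methods.

A participant in the group at three can be reported as having three copies. You do not need extra primer assays, cloning or a footnote about a possible hidden fourth copy.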